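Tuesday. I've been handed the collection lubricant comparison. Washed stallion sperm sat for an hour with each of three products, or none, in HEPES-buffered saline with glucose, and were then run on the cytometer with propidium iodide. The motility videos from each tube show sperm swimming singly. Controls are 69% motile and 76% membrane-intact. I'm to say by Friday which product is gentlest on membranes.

Could the gate be losing live cells? That happens in capacitating media, where swimmers join head to head and get excluded, leaving too many dead sperm in the count. But my cells are swimming singly in a simple saline, so there are no aggregates to lose. Control integrity also sits seven points above motility, which makes sense.

I'll use the existing files, as fixing and dispersing would gain me nothing. I'll gate single sperm, take the propidium iodide-negative percentage, and rank the lubricants by their drop from the matching control, listing motility alongside.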